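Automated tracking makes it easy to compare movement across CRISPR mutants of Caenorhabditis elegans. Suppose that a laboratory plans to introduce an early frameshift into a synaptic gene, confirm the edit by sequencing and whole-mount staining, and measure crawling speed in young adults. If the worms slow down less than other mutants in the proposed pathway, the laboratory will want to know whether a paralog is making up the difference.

Sequencing confirms an edit, but it does not show which proteins the edited gene can make. In Drosophila, the draper frameshift drpr^CR1 abolishes the full-length protein yet makes more of one short isoform than wild type does. The accepted null drpr^Δ5 gives bands matching short isoforms in adult heads. Both stain negative. It is unproven that these leftovers soften any defect, and fly results do not establish what a worm allele does. The following checks are the place to start.

First, map the frameshift onto every annotated transcript, and note any isoform that avoids it. Find out which part of the protein the antibody recognizes.

Second, blot lysate from young adults, the stage being tracked, beside wild type. Add a confirmed protein null if one exists, since it distinguishes nonspecific bands from real products. Examine the whole lane for smaller species. A C-terminal antibody cannot detect an N-terminal fragment, so that question needs a second antibody. Measure mRNA as well, but do not let it replace the blot, because total transcript can miss a protein loss entirely.

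Third, cross the allele to a deficiency covering the gene. Track these animals in the same sessions as homozygotes and wild type, matching age and sex. Include the deficiency over a wild-type chromosome, because it removes neighboring genes that could affect movement.

Fourth, read the two tests together. A band alone does not show that an allele is weak. Slower crawling over the deficiency than in the homozygote suggests residual activity, while equal speed does not exclude it.

Finally, choose the next strain. If the protein is verified absent and the defect is unchanged, proceed to the paralog. If the defect worsens, first delete the coding region or an exon shared by all isoforms, confirm the loss on a blot, and track that null before building any double mutant.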